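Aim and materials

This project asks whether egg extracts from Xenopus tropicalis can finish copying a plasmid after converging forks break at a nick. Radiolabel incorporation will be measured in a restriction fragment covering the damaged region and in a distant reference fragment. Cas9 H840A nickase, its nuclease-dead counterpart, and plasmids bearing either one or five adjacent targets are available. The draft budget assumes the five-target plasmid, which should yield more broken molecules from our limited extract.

The primary analysis will use the one-target plasmid. Although five targets increase breakage, they can hold synthesis at the no-repair level, which we could mistake for a species difference. Obstruction by bound Cas9 is the likely but unproven explanation. Whether the effect carries over to this extract is unknown, so five-target reactions will serve only as a side-by-side check.

We will run about six replicates, each paired with nuclease-dead Cas9, adding the complexes for the final ten minutes of licensing.

Because one target breaks only some plasmids, each replicate will have its own baseline. Linear (L) and circular (C) monomers in early undigested samples will give the collapsed fraction, f = 2L/(L + C). Two-hour products will be extracted with phenol–chloroform and digested. The endpoint is the ratio of target fragment to reference fragment, divided by that ratio in the paired control.

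We will infer completion if this endpoint exceeds 1 − f/2, adjusted for replication efficiency. Before reporting a negative result, we will test endonuclease-nicked, gel-purified plasmid whose nicks are shielded from ligation by flanking Tet repressor.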